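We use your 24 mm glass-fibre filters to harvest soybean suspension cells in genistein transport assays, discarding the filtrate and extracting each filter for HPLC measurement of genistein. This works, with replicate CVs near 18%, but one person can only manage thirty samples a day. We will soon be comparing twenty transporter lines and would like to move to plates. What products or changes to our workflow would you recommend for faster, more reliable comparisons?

Before scaling up, start keeping the filtrate and check for conjugates. Soybean cells convert genistein to genistin and malonylgenistin, so free genistein alone can misrank lines and could even make an exporter look like an importer. Compare fed and unfed cells against standards for all three. If conjugation is negligible, genistein in cells and medium suffices. Otherwise, sum all forms in moles, subtracting the unfed background. Compare the fraction retained, cells/(cells + medium), and check recovery against the dose. Lower retention than controls, with more in the medium, supports export, and the reverse supports import.

For speed, we would move to 96-well glass-fibre filter plates with a vacuum manifold. Choose roughly 1 µm glass fibre in a solvent-resistant polypropylene deep-well plate. You will also need a vacuum regulator, polypropylene collection plates, sealing mats that suit your autosampler, and a multichannel pipette with wide-bore tips.

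Start with 10 to 20 mg fresh weight per well. Incubate the cells in a separate shaken plate, transfer them to prewetted filters, and collect the medium under gentle vacuum, about 15 to 25 kPa below atmospheric. Wash three times with 300 µL of ice-cold medium, keeping this brief and consistent because genistein leaks back out. Seal unused wells to maintain the vacuum. Extract immediately in place with two 200 µL portions of 80% methanol containing 0.1% formic acid and an internal standard, allowing ten minutes each over a fresh collection plate before centrifuging through.

Much of your 18% CV probably comes from uneven cell loading, which smaller samples can worsen. Use cultures of the same age, sieve out large clumps, match packed cell volumes and keep the suspension moving while dispensing. Twenty lines in quadruplicate leave sixteen wells for control cells, time zeros and cell-free blanks, which reveal genistein binding to the plate. Randomise positions and repeat with three independent cultures. Before switching, compare one line and its control on plates and discs, checking recovery and HPLC signal.

If the wells clog, try coarser fritted plates of around 20 µm, or 24-well filter plates if you need more biomass. A multi-position manifold for your existing discs is better for very short time points.

HPLC may become your limit, since 96 ten-minute runs take sixteen hours per fraction. For export from preloaded cells, or uptake that removes at least about 20% of the dose, the medium alone could serve as a first screen. Confirm hits with totals in both fractions.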